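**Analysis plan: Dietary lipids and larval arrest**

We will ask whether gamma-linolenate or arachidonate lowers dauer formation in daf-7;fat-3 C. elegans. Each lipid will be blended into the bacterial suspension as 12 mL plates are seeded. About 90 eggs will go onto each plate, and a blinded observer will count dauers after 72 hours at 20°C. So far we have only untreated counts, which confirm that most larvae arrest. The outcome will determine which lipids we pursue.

**Primary comparison.** Each lipid will be supplied as its methyl ester and compared with vehicle. With this feeding route, free arachidonic acid can appear inactive at a dose where its ester rescues. Sodium salts become the same species as the acid in buffer and may share the problem. Evidence for extending this to gamma-linolenate is thin, so free acids will form secondary arms, but their failure will never exclude a lipid.

**Dosing.** Each plate's bacteria will receive 6 µL of 100 mM ethanolic stock, giving 50 µM over the agar volume. Vehicle plates will receive 6 µL of ethanol. Cholesterol will stay at 13 µM, and 90 nM Δ7-dafachronic acid will serve as the positive control.

**Decision rules.** We will estimate differences in dauer fraction from vehicle, treating independent days as replicates. A reproducible partial reduction will count as rescue, without implying that the fatty acid itself is the active molecule. We will declare a negative only if the ester fails, the positive control works, and washed worms contain the lipid or its products.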